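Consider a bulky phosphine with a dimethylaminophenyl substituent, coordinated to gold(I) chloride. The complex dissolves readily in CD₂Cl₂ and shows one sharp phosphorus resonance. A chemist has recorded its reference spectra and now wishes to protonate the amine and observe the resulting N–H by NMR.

Most chemists would reach for one equivalent of triflic acid, and here that is sound. The choice causes trouble with silver chloride complexes, whose labile metal precipitates as AgCl and leaves phosphorus to be protonated. Those call for cold HCl. This complex contains gold, which holds its phosphine much more firmly. Add the triflic acid to the cooled solution, then locate the N–H and the downfield N-methyl signal. A phosphorus singlet is normal for an intact gold complex, and the absence of a large P–H splitting without decoupling excludes phosphonium.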